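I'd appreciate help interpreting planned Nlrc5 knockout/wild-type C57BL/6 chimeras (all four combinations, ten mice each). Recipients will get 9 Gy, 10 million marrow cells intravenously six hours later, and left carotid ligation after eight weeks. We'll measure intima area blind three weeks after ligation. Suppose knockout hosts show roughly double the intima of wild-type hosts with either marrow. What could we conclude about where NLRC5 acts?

A phenotype that follows the host is only informative if the marrow was really replaced, so I'd consider that first. For poor engraftment to hide a blood-cell effect, leukocytes would have to remain largely host-derived in both mismatched groups. In C57BL/6 mice, 9 Gy followed by ten million cells normally gives roughly 90% or greater donor myeloid chimerism by eight weeks. Some host T cells survive, but they are unlikely to preserve the whole twofold difference with no donor effect.

NLRC5 also supports MHC class I expression, so surviving wild-type NK cells might attack knockout marrow. However, the reduction is partial and strongest in lymphocytes, and your graft is large. Such rejection also wouldn't explain why wild-type marrow fails to rescue knockout hosts. Genotyping blood before ligation would document engraftment, but I would expect it to be good.

The remaining limit is which host cells are responsible. Smooth muscle, endothelium, fibroblasts and some resident macrophages all keep the recipient's genotype, as do tissues outside the artery, so this design cannot distinguish among them.

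You could conclude that NLRC5 restrains neointima formation mainly through radioresistant, most likely non-haematopoietic, host cells. Losing it from transplantable marrow cells is insufficient to reproduce the phenotype, and restoring it there is insufficient to rescue it, although a small contribution remains possible. The vessel wall is the likeliest site, but naming smooth muscle or endothelium would take a cell-specific deletion.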